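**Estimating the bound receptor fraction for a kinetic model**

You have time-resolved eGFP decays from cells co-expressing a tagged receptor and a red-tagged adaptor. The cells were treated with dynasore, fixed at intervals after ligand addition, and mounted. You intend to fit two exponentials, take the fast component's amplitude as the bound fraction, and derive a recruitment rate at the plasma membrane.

**Likely problem.** The fast component may be dynasore. This broadly fluorescent compound can withstand fixation, detergent, borohydride and rinsing, then disperse in the mountant. Apparent lifetimes can sink from around 2 ns to well under 1 ns, and the fit counts drug photons as bound receptor. Treatment-matched references cannot reliably compensate, because the contamination varies with donor brightness.

**Diagnosis.** Interference may depend on the protocol, so test yours before fitting. Prepare cell-free, untransfected and donor-only samples with drug or vehicle, using the same mounting, delay and settings. Look for diffuse signal in raw green and red images. Estimate f as drug-dependent counts in untransfected cells divided by total counts in expressing cells. The lifetime bias, roughly f(τcell − τdrug), must be well below the expected binding shift. Check acceptor anisotropy as well: transfer decreases it, whereas immobilised dye can increase it.

**Remedy.** Repeat a contaminated time course with a genetic block or a tested inhibitor. Accept extra washing or background-decay fitting only if it restores the vehicle donor-only lifetime. If drug emission dominates, report no fraction or rate.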